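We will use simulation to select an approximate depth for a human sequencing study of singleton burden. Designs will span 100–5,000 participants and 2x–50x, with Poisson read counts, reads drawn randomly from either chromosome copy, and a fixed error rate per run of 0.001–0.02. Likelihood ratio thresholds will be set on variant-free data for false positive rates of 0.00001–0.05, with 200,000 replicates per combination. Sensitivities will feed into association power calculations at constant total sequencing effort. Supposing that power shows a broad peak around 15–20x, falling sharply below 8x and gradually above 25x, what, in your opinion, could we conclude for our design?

The obvious reading is that about 15–20x makes the best use of a fixed sequencing budget. Below 8x, a heterozygous singleton often has too few supporting reads to be distinguished from error. Above 25x, nearly all are already detected, so extra depth mostly costs participants.

Real coverage is more uneven than Poisson, and base quality varies, so could the simulated optimum mislead? It would have to move far enough to leave the broad peak. At a mean of 20x, even a region with half the usual coverage gets about five variant reads, still above the steep decline. The simulated error rates also span twentyfold, covering typical base qualities. Unevenness should lower absolute power somewhat and nudge the optimum upwards, while regions that barely map remain poor at any of these depths. That is a modest adjustment when the aim is an approximate depth.

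The straightforward conclusion holds. Aim for 15–20x, favouring the upper end because undershooting costs more than overshooting, and spend the remaining effort on participants.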